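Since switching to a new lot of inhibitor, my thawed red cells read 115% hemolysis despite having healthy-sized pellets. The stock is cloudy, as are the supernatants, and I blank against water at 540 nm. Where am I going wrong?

You're almost certainly reading cloudiness as hemoglobin. Undissolved material from the new lot scatters light at 540 nm, and a water blank doesn't subtract it.

To confirm, read a supernatant at 700 nm, where hemoglobin barely absorbs, alongside a cell-free tube containing inhibitor that has been frozen and thawed identically. Substantial readings in both point to the inhibitor. If only the cell sample scatters, suspect membrane debris or stray cells.

Either way, transfer the supernatants to fresh tubes, spin at about 15,000 g for ten minutes and reread against the cell-free blank, spun the same way. This may rescue the samples you already have. Subtracting the 700 nm reading helps with slight residual haze, though only approximately. If they won't clear, wash and lyse the pellets and compare their hemoglobin with the starting total, bearing in mind that this includes washing losses. Check too that your 100% standard is fully lysed and matches the samples in cell number and dilution.

Before the next freeze, try gently warming and sonicating the stock, then see whether it stays clear when cold. Simply filtering it could leave you with an unknown dose. If the old lot dissolved at that concentration and this one won't, send the supplier a photo and ask for a replacement.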